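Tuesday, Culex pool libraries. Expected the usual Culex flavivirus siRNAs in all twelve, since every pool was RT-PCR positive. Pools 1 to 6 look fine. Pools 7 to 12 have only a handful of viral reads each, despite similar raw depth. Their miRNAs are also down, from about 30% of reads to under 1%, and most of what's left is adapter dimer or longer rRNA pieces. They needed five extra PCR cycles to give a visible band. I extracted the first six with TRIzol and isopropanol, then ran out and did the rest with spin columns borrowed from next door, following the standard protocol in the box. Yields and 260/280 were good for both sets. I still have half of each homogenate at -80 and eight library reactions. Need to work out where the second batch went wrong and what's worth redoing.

Most likely I lost the small RNAs on the borrowed columns. Standard protocols for many kits discard most RNA below about 200 nt. That explains miRNAs and viral siRNAs falling together, the extra cycles and the dimers. Yield, 260/280 and RT-PCR mostly reflect long RNA, so they'd still look fine. Pools 7 to 12 are worth redoing from homogenate, and I can't score them as siRNA negative.

First I'll check the kit's size cutoff. If that's unclear, I'll compare RNA from both batches on a small RNA chip or by stem-loop RT-qPCR for miR-184. If the column RNA does have normal miRNA levels, the next suspects are ligation or size selection, so I'd check the reagents and gel cut before rebuilding. Otherwise, neither cleaning up those eluates nor sequencing deeper will rescue them.

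I'll get more TRIzol and match the first batch, using TRIzol LS at three volumes to one if the homogenates are in a sizeable volume of PBS or medium. I'll add it as they thaw, precipitate with isopropanol and about 10 µg of glycogen, and wash in 75% ethanol. A miRNeasy or mirVana kit with the protocol that retains small RNA would also work, but would leave an extraction difference between batches.

Since this is the last material, I'll extract one pool and confirm small RNA recovery against a good sample before thawing the other five. Then I'll build all six with the original input, cycle number and size selection, keeping inserts of about 18 to 30 nt and cutting clear of the dimer. If they need five extra cycles again, I'll troubleshoot before sequencing.

That uses six reactions. The seventh goes to leftover RNA from a good pool, if I have any, as a batch control, and the eighth stays spare. Pools 1 to 6 stand as they are, and I want miRNAs back near 30% before comparing viral counts across all twelve.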